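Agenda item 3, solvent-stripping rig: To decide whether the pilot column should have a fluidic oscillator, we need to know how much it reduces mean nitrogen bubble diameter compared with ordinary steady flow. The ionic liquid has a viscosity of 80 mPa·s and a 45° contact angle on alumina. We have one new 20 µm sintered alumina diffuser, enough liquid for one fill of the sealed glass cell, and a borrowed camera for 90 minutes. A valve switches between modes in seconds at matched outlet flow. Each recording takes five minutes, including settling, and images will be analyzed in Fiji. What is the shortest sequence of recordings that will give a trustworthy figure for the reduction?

Our two modes share a diffuser, a fill and a camera, but they cannot share a past. The first steady recording sees alumina that has never been pulsed, and every steady recording after oscillation sees alumina that has. Pressure peaks could open liquid-blocked pores that then stay open. If we simply alternated, both modes might run on an altered diffuser and repeat beautifully, while misrepresenting a column built without an oscillator.

Could the new diffuser also drift by itself? With a 45° contact angle, 20 µm pores and a typical surface tension, even this viscous liquid wicks a few millimetres in seconds. Initial wetting should finish during setup. Gas establishing its pathways may take longer, so we need two steady recordings before any pulsing to separate that drift from carryover.

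Leftover bubbles are another link between runs. At 80 mPa·s, a 0.5 mm bubble rises about 2 mm per second and clears a small cell during settling. A 0.1 mm bubble lingers, but these pores should mainly release bubbles several times larger, and the usual view just above the diffuser favours fresh ones. Water uptake and temperature change should be slight over half an hour in a sealed cell, and outlet flow is already matched.

Two oscillated recordings then tell us whether that mode has settled, and a final steady one shows whether the diffuser returns to its starting behaviour.

We should record steady, steady, oscillated, oscillated, steady, taking 25 minutes. Keep the oscillator off, including during setup, until two consecutive steady recordings agree. Calculate the reduction against that opening pair, and report any shift in the last recording separately as possible carryover. Lasting pore changes are only a risk, and we can be reasonably confident in the figure for this diffuser.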